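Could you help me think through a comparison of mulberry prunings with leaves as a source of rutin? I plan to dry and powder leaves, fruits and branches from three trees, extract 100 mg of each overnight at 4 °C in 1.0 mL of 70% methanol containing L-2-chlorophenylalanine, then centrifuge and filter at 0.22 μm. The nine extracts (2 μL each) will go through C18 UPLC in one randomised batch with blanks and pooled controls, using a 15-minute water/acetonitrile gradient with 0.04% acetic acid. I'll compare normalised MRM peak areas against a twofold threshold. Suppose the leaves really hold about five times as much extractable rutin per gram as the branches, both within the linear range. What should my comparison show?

I start with what the MRM peak measures: ions with rutin's precursor and fragment masses arriving at rutin's retention time. Its area depends on both the amount of rutin and how efficiently it ionises. If the tissues held equal amounts, I would expect a ratio near one unless something affected them unequally.

Could instrument drift do that? It would have to shrink a fivefold difference by a factor of 2.5 to bring it below your threshold. Nine extracts plus controls take only a few hours, over which I would expect drift of roughly 10 to 20% at most. Randomisation spreads that across tissues, the internal standard corrects some of it, and the pooled controls would expose any serious change in signal or retention time.

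I take the tissue matrix a little more seriously, because chlorophenylalanine elutes elsewhere and cannot correct suppression at rutin's peak. A co-eluting quercetin glycoside isomer could also add signal. However, leaves would need 2.5 times the suppression of branches, or branches would need an interfering signal one and a half times their own rutin. With a 2 μL injection and gradient separation of an abundant flavonoid, I would expect distortions of tens of percent instead.

So your comparison should show normalised rutin areas roughly five times higher in leaves than in branches, a log2 ratio near 2.3, comfortably clearing the twofold threshold. Prunings would yield about a fifth as much extractable rutin per gram of dry material.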